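After twenty hours of stimulation, two T cell lines can display equal amounts of the activation marker CD69, although one is far less sensitive. The marker approaches a ceiling, letting the slower line draw level. At four hours, the difference is plain.

Interferon staining in monkey cells also depends on the clock. Only protein made after secretion is blocked accumulates for detection, so a delayed block undercounts a species whose response ends quickly. Both assays lose information because the cells keep changing before it is recorded.

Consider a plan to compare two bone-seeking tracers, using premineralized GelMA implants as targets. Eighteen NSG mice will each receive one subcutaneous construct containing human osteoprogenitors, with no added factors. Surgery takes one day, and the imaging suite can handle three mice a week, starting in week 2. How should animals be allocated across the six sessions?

This queue treats early and late specimens as interchangeable, which fails whenever the measured property fades with time. Implant age here corresponds to incubation time, and mineral to the passing response. The last mice, imaged in week 7, may offer little to bind. A tracer tested last would look falsely weak, and randomizing would still waste animals.

Without an osteoinductive factor, mineral in these gels is visible during weeks 1–3 but can be resorbed after about week 5. The evidence is limited and the mechanism unproven. Stagger culture and surgery so that each trio is imaged two weeks after implantation, balance tracers across sessions, and confirm mineral by CT each time. If all surgery must share one day, add BMP-2 then to obtain lasting targets, and balance tracers by implant age.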